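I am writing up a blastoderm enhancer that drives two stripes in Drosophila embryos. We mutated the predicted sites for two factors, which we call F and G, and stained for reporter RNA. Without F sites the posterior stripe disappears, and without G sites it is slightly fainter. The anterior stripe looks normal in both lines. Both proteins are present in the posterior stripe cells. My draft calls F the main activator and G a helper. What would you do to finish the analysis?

I would make one more line before using either label. If F stops G from repressing, removing F sites will erase the stripe, while removing G sites will do little because G was already blocked. Your images fit that explanation too. Depleting F won't settle it, as both explanations predict a lost stripe.

1. Mutate F and G sites together, using the same fragment and landing site. Adding mutations to a reporter that has already lost the stripe feels pointless, but this is the decisive experiment.

2. Stain all four lines in one batch and normalize to a co-stained reference. Score the stripes separately. Scaling each embryo to its own maximum would conceal overall changes.

3. Compute D1 = G mutant − wild type and D2 = double mutant − F mutant. A flat or slightly negative D1 with a clearly positive D2 indicates counter-repression. Draw a bar from G to the enhancer and another from F onto that repression, allowing that F may also activate. If both are positive, G is an ordinary repressor opposing F. With no rescue, F remains a plausible activator, though it might block something untested.

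4. Test directness by misexpressing G ventrally with each reporter. In every embryo, take the normalized stripe peak in exposed cells minus that in unexposed cells. Compare these differences with control embryos by a rank test, starting with roughly 10 to 25 embryos per group. Counter-repression predicts repression that appears without F sites and vanishes in the double. Any response persisting without G sites is probably indirect.

5. Compare your edits with overlapping predicted and footprinted sites. A widened rescued stripe may mean you hit another repressor's site. Put little weight on the slight fading, which can depend on the fragment used.

Evidence for this arrangement is narrow, and its mechanism and frequency are unknown. Describe what the sequences do until independent evidence, including the endogenous stripe's behavior in factor mutants, supports the protein identities.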